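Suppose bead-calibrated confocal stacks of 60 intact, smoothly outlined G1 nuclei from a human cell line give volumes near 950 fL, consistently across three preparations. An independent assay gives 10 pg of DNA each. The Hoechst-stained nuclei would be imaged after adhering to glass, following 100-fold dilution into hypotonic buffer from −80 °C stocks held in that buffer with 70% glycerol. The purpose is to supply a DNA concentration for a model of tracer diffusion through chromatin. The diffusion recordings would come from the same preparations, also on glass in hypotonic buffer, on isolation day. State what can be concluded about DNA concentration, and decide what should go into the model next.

Dividing 10 pg by 950 fL gives about 10.5 mg/mL. That is a mean over the whole nuclear volume, but which nuclei does it describe?

The volumes come from nuclei stored in 70% glycerol at −80 °C and then abruptly diluted. The diffusion recordings come from nuclei on isolation day. Preparation, glass and nominal buffer are shared, so those are unlikely to separate the two measurements. Residual glycerol is only 0.7%, too little to matter much optically, and bead calibration addresses axial scaling. Storage should also leave the DNA mass of an intact nucleus essentially unchanged.

Could storage change volume, though? Concentrated glycerol alters chromatin hydration, and rapid dilution imposes a transient osmotic stress. In hypotonic buffer, nuclear size reflects chromatin swelling against its own cross-links and the lamina. If storage extracts proteins or alters those restraints, nuclei may settle at a different size after the glycerol leaves. They might recover completely, but nothing given establishes that.

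Do smooth outlines and agreement across three preparations help? They argue against gross rupture and erratic handling. However, a swollen nucleus can be perfectly smooth, and identical treatment would reproduce the same bias each time. Concentration is very sensitive to this: a 20% increase in each linear dimension raises volume about 1.7-fold, in which case the fresh nuclei would have held about 18 mg/mL. The model would then attribute the observed hindrance to far too little DNA.

So 10.5 mg/mL is supported for the stored and diluted nuclei, while its applicability to the diffusion recordings remains untested.

Before fixing the parameter, take calibrated stacks of G1 nuclei on isolation day, on glass in the recording buffer, with the same staining and segmentation. If their volumes agree with 950 fL within measurement uncertainty, enter 10.5 mg/mL. If they differ, enter 10 pg divided by the fresh volume, since that is the state in which the tracer actually moves.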